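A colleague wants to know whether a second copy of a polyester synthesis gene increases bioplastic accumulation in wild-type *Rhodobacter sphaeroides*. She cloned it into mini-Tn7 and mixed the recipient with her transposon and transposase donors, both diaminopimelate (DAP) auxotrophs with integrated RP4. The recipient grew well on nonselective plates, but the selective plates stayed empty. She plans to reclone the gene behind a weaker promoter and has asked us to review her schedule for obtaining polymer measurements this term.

The measurements depend on getting an integrant, and recloning is premature. This three-strain mating can yield nothing in wild-type *R. sphaeroides* even with harmless cargo, so empty plates do not show that the gene is burdensome.

She should repeat it with a DAP-auxotrophic helper carrying pEVS104. Although the helper looks redundant beside two RP4 donors, it improves recovery. With washed cultures at OD600 3, she can start with 1 mL recipient, 200 µL transposase donor, and 400 µL each of transposon donor and helper. She should mate on DAP agar at 30°C, trying four hours and overnight, then select on Sistrom's medium without DAP.

Given her deadline, she should also introduce a pBBR1 plasmid constitutively expressing tnsABCD now. Mating the transposon into that recipient, grown under plasmid selection, improves recovery substantially. Unselected growth and patching will then identify cured clones.

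The evidence for both changes is limited, so an empty-transposon mating is a useful control. Before measuring polymer, she should confirm the junction and expression, and compare growth with the parent in her production medium.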